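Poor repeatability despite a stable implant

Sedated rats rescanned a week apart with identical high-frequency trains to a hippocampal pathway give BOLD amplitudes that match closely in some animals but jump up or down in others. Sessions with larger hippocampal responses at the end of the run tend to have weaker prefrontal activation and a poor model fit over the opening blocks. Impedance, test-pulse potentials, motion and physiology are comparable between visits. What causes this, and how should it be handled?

The likeliest cause is that the first train triggers hippocampal afterdischarges in some sessions but not others. Near threshold, a small change in excitability decides the outcome, so animals that stay on one side repeat well and those that cross it jump. Sedation can hide any movement, and pre-run test pulses can look normal.

An afterdischarge keeps the first hippocampal response elevated, so the next two look reduced and the early fit suffers. Late hippocampal responses tend to be larger in these sessions, so dropping the first train or correcting baselines won't remove the difference. The weaker prefrontal activation could reflect either altered propagation or the misfitting model.

The quickest check is to plot unaveraged hippocampal time courses without high-pass filtering, looking for a first response that fails to return promptly to baseline. This marker is indirect, so confirm by recording hippocampal field potentials for at least a minute after each train, on the bench under identical sedation if necessary. Rhythmic spiking that outlasts stimulation identifies an afterdischarge.

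For existing data, if recovery times form two clusters, classify every session as prolonged or brief, blind to group, and apply that label to all regions. The jumps should coincide with class switches. Compare within a class, averaging the stable late trains (five to ten, for ten trains a minute apart), and estimate early blocks separately with a flexible response model. Report class counts and repeatability both overall and within class, rather than silently dropping sessions.

For future scans, the remedy depends on what you find:

- If afterdischarges occur, find each rat's threshold with the actual train on a separate day, then use about 70 to 80% of it. Shorten the trains, space them further apart and verify a whole run, since repetition can lower the threshold through kindling.
- If they are absent but background EEG differs, suspect sedation depth, which can vary despite similar vital signs. Fix the delay from induction and isoflurane withdrawal to the first train.
- If evoked potentials grow during the run without discharges, suspect potentiation. Compare input-output curves before and after, and use fewer trains.

If subthreshold trains give too little signal, average more runs. Alternatively, stimulate reliably above threshold, with ethical approval and simultaneous recording, and interpret the result as a seizure response.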